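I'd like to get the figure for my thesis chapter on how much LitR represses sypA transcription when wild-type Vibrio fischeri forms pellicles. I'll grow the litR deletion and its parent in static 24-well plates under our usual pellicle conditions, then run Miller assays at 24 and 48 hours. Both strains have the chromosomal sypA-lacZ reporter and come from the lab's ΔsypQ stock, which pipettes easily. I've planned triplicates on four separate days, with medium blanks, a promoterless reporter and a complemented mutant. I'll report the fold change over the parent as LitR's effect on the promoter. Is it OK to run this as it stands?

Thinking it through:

What is actually growing in these wells? Both strains lack SypQ, a glycosyltransferase needed to make the Syp polysaccharide. That is why they pipette easily. I would not expect either to build a normal cohesive pellicle, even under your usual conditions.

Does that matter for a transcriptional reporter? At first I might think not, since SypQ acts downstream of the promoter. But where do the cells end up? With Syp, many are held in a dense film at the air surface. Without it, more should stay suspended or settle where oxygen is scarce. Their local density and autoinducer exposure probably differ too. LitR is controlled by quorum sensing, so these are the very conditions that set its activity. Any feedback from making the matrix is also missing. The fold change could therefore differ from that in a pellicle, and I can't predict the direction.

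Would the controls reveal this? No. Blanks and the promoterless reporter deal with background. Complementation ties the difference to litR. Four separate days give sound replication. Yet every strain shares the same missing matrix. Is the stability of LacZ a concern? It blurs timing, but that matters little for a comparison of accumulated expression.

What happens if I restore sypQ? Cohesive cells now cling to tips and escape sampling, and clumps distort the optical density. If the litR mutant makes more pellicle, that error will differ between strains. So the harvest has to change as well.

I would not run it as it stands for this claim. I am confident it measures LitR's effect in Syp-deficient static cultures, but the number may not carry over to wild-type pellicles. Make the main comparison in strains with intact sypQ, keeping your present pair alongside. Lift each whole pellicle, homogenise and lyse it thoroughly, and normalise activity to total protein.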